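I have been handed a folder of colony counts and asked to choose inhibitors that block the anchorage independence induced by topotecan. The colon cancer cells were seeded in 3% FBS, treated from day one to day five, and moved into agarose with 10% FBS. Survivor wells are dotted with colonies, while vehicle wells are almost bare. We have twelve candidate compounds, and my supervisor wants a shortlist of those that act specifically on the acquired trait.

Before ranking anything, I need to know whether there is an acquired trait. Our only baseline spent five days in low serum, which can nearly eliminate colony formation, and I cannot count on the serum in the agarose to undo that. If topotecan just preserves normal growth, I could end up calling a general colony inhibitor survivor-specific.

I will first seed vehicle and topotecan cultures at both 3% and 10% FBS. I must avoid giving the low-serum pair an attachment day in full serum, since that might shift the baseline. All four get the same harvest into 10%, followed by triplicate wells of 5,000 viable cells. At two weeks, I will divide colonies by cells plated and subtract vehicle from treated within each pair. Fold changes over bare wells would tell me little.

The serum effect rests on a single line, so our two vehicle arms will be my check. If survivors beat only the low-serum control, I will tell my supervisor that acquisition is unproven. Either way, I will test the compounds on full-serum parental cells too before calling any of them specific.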